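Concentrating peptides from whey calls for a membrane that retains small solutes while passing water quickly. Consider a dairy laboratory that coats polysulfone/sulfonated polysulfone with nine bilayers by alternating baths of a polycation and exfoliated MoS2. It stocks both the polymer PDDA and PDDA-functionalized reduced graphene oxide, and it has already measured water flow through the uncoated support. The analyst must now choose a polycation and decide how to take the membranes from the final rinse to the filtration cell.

Continuous wet storage seems safest, since drying restacks MoS2 and collapses support pores. Yet a coating that has never been dried can lift off this support under water, leaving gaps through which peptides escape.

Give the rinsed membrane 10 minutes at 60 °C before immersing it. This probably draws film and support into closer contact. Stop there, because full dehydration ruins the support's permeability.

Choose the functionalized graphene material, with sheets similar in size to the MoS2. Drying then costs roughly a fifth of the permeability, mostly through changes in the support. With free PDDA, expect about twice that loss, apparently because it leaves MoS2 aggregates that restack.

The adhesion benefit rests on visual evidence for one support and one drying condition, so verify it. Soak dried and undried coupons and look for loose brown film. Determine permeability, volume/(area × time × pressure), for coated and bare supports in both states. Finally, confirm that steady-state polyethylene glycol rejection survives storage, since a stripped membrane also passes water quickly.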